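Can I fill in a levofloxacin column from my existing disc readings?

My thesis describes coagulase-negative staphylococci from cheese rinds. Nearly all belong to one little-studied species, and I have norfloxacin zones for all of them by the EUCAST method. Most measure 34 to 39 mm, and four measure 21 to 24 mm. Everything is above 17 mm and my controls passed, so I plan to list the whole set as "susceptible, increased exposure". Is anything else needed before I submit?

Measure levofloxacin MICs on those four first. They sit more than 10 mm below the typical zone for their own species, and a simple pass or fail discards that information.

When a species naturally gives wide zones, resistance can take away a good deal of diameter without reaching a cutoff set for the entire genus. This happens in Staphylococcus pettenkoferi, where about 36 mm is normal and levofloxacin-resistant isolates can give 22–25 mm. The evidence is slim even there, and I cannot say that your species behaves alike, but your pattern is reason to check. Passing controls show only that the assay ran properly.

Here is what I would do.

1. Confirm the identity of the four, since another species could have a different normal zone. Remove repeat isolates from the same source.
2. Leave their levofloxacin entries blank and run broth microdilution. Include isolates from across the large-zone group, or all of them if you can.
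3. Classify by EUCAST version 15. Values over 1 mg/L are resistant, and values over 0.001 up to 1 mg/L are "susceptible, increased exposure".
4. Retest any resistant isolate with a gradient strip, and sequence gyrA and parC if you want further support. Confirmed resistance takes precedence over the disc.
5. Plot zone against MIC for this species alone. Set your trigger for future MIC testing near the bottom of the main cluster. The working figure for S. pettenkoferi is roughly 30 mm, but it is unvalidated and may not transfer.
6. If you find resistance, divide the resistant isolates that passed by all resistant isolates to get the miss rate. Give the raw counts, because a set containing only passes cannot show how the screen performs generally.

If MICs are out of reach, mark the four "not determined" and say why. Their zones alone do not justify calling them resistant, and your trigger should not be presented as a new breakpoint.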